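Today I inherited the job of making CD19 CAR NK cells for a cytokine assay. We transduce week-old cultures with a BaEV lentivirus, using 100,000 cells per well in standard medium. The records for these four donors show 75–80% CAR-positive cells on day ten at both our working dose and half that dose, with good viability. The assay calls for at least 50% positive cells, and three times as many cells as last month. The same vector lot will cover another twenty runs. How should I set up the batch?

The usual way is to add vector in standard medium, which can waste much of it because the liquid is thinner than is best for transduction. When BaEV vector is scarce and few NK cells turn positive, a day in methylcellulose at about 3 centipoise is the remedy. Here, though, halving the dose leaves expression unchanged at 75–80%, late enough to discount carried-over protein. Delivery is already saturated and above what we need. I will keep our medium, triple the number of wells, use the lower dose and check CAR expression and viability as always.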